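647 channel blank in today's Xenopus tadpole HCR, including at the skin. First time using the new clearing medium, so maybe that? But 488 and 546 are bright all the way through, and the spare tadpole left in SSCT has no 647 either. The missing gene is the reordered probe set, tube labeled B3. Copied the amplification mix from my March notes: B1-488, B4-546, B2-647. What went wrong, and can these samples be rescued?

Your reordered probes carry the B3 initiator, but the 647 hairpins in your March mix are B2, so there was nothing to trigger them. You need B3-647. The clearing medium is off the hook because the SSCT spare is blank too.

The samples can very likely be rescued, since the B3 probes should still be bound with their initiators unused. Start with the spare, which has no clearing medium to wash out. Equilibrate it in amplification buffer for 30 minutes at room temperature. Meanwhile, heat B3-647 h1 and h2 separately at 95 °C for 90 seconds and cool them in the dark for 30 minutes. Add them at 60 nM each in amplification buffer and incubate overnight in the dark at room temperature. Wash in 5× SSCT twice for 5 minutes, twice for 30 minutes and once more for 5 minutes, then image. The 488 and 546 signals should survive without more hairpins.

If that works, do the same with the cleared tadpoles, saving images of the good channels first. Wash an aqueous medium out with several changes of SSCT over a few hours. For a solvent-based one, go back through the alcohol you dehydrated in and rehydrate stepwise. Recovery is less certain after solvents, so try one animal first.

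If you have no B3-647, the samples should keep in 5× SSCT at 4 °C in the dark for a week or two while you order it. B3 hairpins with another dye also work, provided you can separate it from 488 and 546.

Should the spare stay blank, confirm the initiator on the order sheet and check the 647 channel with a known good sample. Then rehybridize with the B3 probes overnight at 37 °C and amplify again, allowing for some loss in the other channels. Update the March recipe too, and check whether any old B2 probe is still in the freezer to cause the reverse mix-up.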